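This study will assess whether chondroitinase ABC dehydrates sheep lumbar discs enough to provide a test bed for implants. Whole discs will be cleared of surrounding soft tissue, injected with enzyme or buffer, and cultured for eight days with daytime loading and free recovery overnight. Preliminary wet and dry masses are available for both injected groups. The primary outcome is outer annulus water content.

**Rationale.** Buffer discs alone cannot show whether treated tissue lost water. In bovine culture, control outer annulus can swell, making papain-treated tissue appear dehydrated while it remains near its fresh level. Our main reference will therefore be uncultured discs from the same sheep.

**Pilot.** Support for this effect is limited and mixed across laboratories, and it may not extend to sheep or this enzyme. We will first compare fresh and buffer-cultured discs to check for swelling and set the sample size. An equivalence margin will be fixed before the main experiment.

**Allocation.** Discs within each spine will be randomized to day 0, buffer or enzyme. Day 0 discs will be sampled at dissection. Washing will be identical throughout because it can add water. All cultured discs will be harvested after overnight recovery.

**Measurement.** We will collect about 50 mg each of outer annulus, inner annulus and nucleus, keeping them apart because pooling could hide regional swelling. Samples will be weighed immediately and lyophilized to constant mass. We will calculate water (%) as 100 × (wet − dry)/wet.

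**Estimation.** For each region, a model accounting for sheep will estimate buffer minus day 0, enzyme minus day 0 and enzyme minus buffer. Confidence intervals will be adjusted for multiple comparisons.

**Decisions.** We will accept the model as dehydrating only if enzyme discs fall below day 0. If buffer discs also exceed day 0, we will report both parts of the gap. If buffer discs rise while enzyme discs match day 0, we will report an absence of culture swelling without claiming protection. A match requires the entire interval to lie within our margin.

**Enzyme activity.** Glycosaminoglycan will be assayed in dried samples and medium, since hydration after free swelling is insensitive to matrix damage. A regional water difference alone will not be attributed to digestion there.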